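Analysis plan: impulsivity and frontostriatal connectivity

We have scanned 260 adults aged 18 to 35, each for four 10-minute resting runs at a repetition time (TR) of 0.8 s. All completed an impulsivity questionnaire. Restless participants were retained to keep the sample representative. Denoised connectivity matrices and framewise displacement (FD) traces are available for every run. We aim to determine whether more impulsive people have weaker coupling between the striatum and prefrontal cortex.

An FD trace arises from a mixture of continuous jitter, slow fluctuations and sudden jerks, and people differ in that mixture. Different mixtures can yield one mean while disturbing connectivity differently. Overall magnitude may account for only about half the variation in motion features, so we will adjust for several dimensions.

1. We will compute twelve features per run. Seven describe the FD distribution: mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Three are Hurst estimates of persistence from MATLAB's wfbmesti. Two come from a maximal overlap wavelet transform, whose level j spans 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. These are the variance fraction at 0.01–0.08 Hz (levels 4–6) and the log ratio of variance above 0.08 Hz (levels 1–3) to that at 0.005–0.01 Hz (level 7).

2. We will average features over runs, since spectral and Hurst estimates are noisy, then standardize across participants and run principal component analysis.

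3. The first five component scores will enter the group model as covariates. This is our main protection against motion.

4. We will regress those scores out of connectivity and test whether the twelve features predict the residuals, using partial least squares with permutations. Components will be added, even small ones, until prediction is no better than chance. Support for five is preliminary, so this test sets the final number.

5. We will test impulsivity against every component and feature, compare loadings across split halves, and report the connectivity association with mean FD alone and with the components.

A surviving association will be described as robust to the measured motion features, with breathing and global signal differences still possible. A weakened one will be interpreted cautiously, because adjustment can remove real impulsivity variance. We assume no particular size or direction of bias.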